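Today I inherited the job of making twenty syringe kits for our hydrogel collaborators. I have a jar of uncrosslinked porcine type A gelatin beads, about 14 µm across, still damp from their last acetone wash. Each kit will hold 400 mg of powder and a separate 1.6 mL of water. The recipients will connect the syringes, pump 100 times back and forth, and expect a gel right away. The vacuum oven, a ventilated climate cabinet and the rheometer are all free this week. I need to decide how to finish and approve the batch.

My instinct is the vacuum oven with the heat off, but these kits allow under two minutes for wetting and bonding. High vacuum can make the powder several times slower to absorb water, and pumping cannot join surfaces that are still dry. My recipients would have to soak it for an hour first.

So I will spread the beads thinly in the ventilated cabinet for 24 hours at atmospheric pressure, 25 °C and about 25% relative humidity. Once their mass is steady, I will seal them, with no last spell under vacuum.

The balance tells me nothing about wetting, so I also want a 20 µL droplet to vanish in about a second. Then I will mix trial kits without air at 25 °C, one cycle per second, and immediately read the storage modulus on parallel plates at 25 °C, 1 Hz and 0.5% strain. I expect something around a hundred pascals.

If they fall short, I will compare three mixed immediately with three soaked for 60 minutes, matching cycles and air. If soaking helps, it goes on the label.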